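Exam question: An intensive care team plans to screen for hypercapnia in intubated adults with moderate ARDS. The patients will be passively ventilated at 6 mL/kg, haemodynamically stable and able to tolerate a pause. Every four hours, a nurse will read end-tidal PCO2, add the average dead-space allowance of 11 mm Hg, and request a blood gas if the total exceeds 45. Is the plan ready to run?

Model answer: The plan treats an average discrepancy as a constant of the system. When a discrepancy grows with the quantity being measured, a constant correction falls shortest at the extremes that a screen exists to find.

The arterial-to-end-tidal gap widens with hypercapnia, so some patients with high PaCO2 would pass this screen. Calling the gap dead space also hides the fact that it can be closed, probably by allowing time for gas to mix and slow units to empty.

The plan needs revising. Even in non-severe ARDS, a 10-second end-inspiratory hold followed by a 4-second expiration removes essentially the whole average gap. The nurse should set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, perform the hold, read the end of the first exhalation and restore the settings. Nothing is added, since this reading averages 1–2 mm Hg above PaCO2 (SD about 3). On limited evidence, a value above 48 suggests hypercapnia. That threshold misses about a quarter of cases, so clinical suspicion should still prompt a blood gas.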